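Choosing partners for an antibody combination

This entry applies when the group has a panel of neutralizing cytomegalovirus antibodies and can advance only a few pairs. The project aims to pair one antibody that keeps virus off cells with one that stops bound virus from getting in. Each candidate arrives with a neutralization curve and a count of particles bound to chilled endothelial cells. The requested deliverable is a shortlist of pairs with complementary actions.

Classify candidates at 37°C before pairing them. An antibody with no effect on chilled cells may cut warm retention by roughly half, so a pair chosen from the existing counts could contain two attachment blockers.

1. Mix virus with each antibody at a neutralizing dose, with buffer, and with a matched inactive antibody, for two hours at 37°C. Use each mixture for infectivity and both binding assays so that the readouts are comparable.
2. Bind one share on ice for 60–90 minutes, wash and fix. This detects effects on initial tethering, and a heparin control vouches for nothing further.
3. Give another share to cells at 37°C for 20 minutes, then 100 minutes in fresh medium with the same treatment before fixation. This decisive step allows firmer receptor binding that cold can miss.
4. Total the surface and internal particles per cell. Omit protease, which would remove attached virus. The treated total over the control total is A.
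5. Using distinct capsid and envelope labels, find the fraction of capsids with no envelope signal. The treated fraction over the control fraction is P. Genome qPCR cannot supply this value.
6. Compare A × P, the approximate relative capsid delivery, with relative infection. Flag candidates whose infection is much lower, because their action is only partly explained.
7. Assign classes. Low cold binding indicates an initial attachment defect, low A alone suggests a stable attachment defect, and low P with both counts normal supports a penetration defect. Record mixed actions as mixed.
8. Check late blockers by adding them after cold binding, warming, and applying a short polyethylene glycol pulse. Rescue without increased control infection points to fusion or earlier uptake, but cannot clear attachment.
9. Shortlist pairs with different classes in the target cell type, because mechanisms can change between cell types.

How often ice misclassifies an antibody is unknown. Before accepting a low A, sample earlier times to check for degradation. Mark candidates with only cold data as untested for stable attachment.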